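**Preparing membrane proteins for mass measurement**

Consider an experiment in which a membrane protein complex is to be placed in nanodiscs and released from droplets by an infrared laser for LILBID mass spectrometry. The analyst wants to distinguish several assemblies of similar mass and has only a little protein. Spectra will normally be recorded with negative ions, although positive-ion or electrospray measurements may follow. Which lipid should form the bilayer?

Lipids that survive desorption on the protein broaden its peaks, and headgroup charge alone is a poor guide to how many will remain. In negative-ion spectra of empty discs, peak widths show that anionic phosphatidylglycerol (PG) leaves no more than phosphatidylcholine (PC) with identical chains. Dioleoyl PG, PC and phosphatidylserine are about equal. Dimyristoyl PG (DMPG) leaves around half as many as dimyristoyl PC, and smaller scaffolds keep fewer of both.

To compare lipids, verify disc homogeneity by size exclusion and fix the laser at an energy that yields scaffold monomers with resolved adducts. From full widths at half maximum on a mass scale, calculate N = (lipid-bearing width − bare scaffold width) / lipid mass.

The advantage may or may not survive a move to positive ions or electrospray, so run replicate empty discs there first. If DMPG is narrower, carry it forward. If it is not, stay with PC for those measurements.

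For the crowded negative-ion spectrum, choose DMPG, provided the protein keeps its activity and oligomeric state in it.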